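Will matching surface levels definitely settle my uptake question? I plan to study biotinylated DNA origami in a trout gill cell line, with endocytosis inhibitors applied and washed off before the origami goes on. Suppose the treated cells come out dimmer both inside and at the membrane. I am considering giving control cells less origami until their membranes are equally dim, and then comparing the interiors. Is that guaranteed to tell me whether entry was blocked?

The standard comparison, drug against vehicle at one particle concentration, credits the whole loss of internal signal to blocked entry. Cells that bind less also take up less, so it can exaggerate a block or suggest one that isn't there.

Still, no, matching is not guaranteed. It is the first thing to try, and it may leave the question open. You may not even need it. The joint fall in signals is known for DNA nanospheres on cultured human endothelial cells, and its cause is unsettled. In gill cells it is a risk to check, as surface signal could also stay level or rise.

1. Expose cells to inhibitor or vehicle in basal medium for 30 minutes. Starting doses from endothelial work include 10 µM Pitstop-2 and 120 µM Dynasore. That protocol uses 37 °C, so substitute your trout line's normal temperature.
2. Rinse, apply any anchor, rinse again and give origami for 30 minutes, in identical buffer throughout.
3. Rinse, fix with 4% paraformaldehyde and rinse again. Label exposed origami with streptavidin-AF488, wash four times in PBS, permeabilise for 15 minutes in 0.5% Triton-X, and label internal origami with streptavidin-AF647. Each label takes 30 minutes in PBS with 1% BSA.
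4. Count nuclei and calculate both signals per cell and per cell area. Judge each dye against its own vehicle value, since different dyes aren't comparable.
5. If cells have detached or shrunk, reduce the dose or handle them more gently and start again. Diluting origami cannot repair that problem.

If healthy cells keep or gain surface signal, skip the matching and interpret uptake normally. If they lose it, try your dilution series. Assign to impaired entry only the deficit left at equal surface signal, and if none remains or you cannot get a match, leave the route unassigned.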